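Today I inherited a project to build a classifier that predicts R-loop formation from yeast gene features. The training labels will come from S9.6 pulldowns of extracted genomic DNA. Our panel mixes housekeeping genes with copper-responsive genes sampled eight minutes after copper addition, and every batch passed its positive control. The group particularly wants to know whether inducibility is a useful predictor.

Before fitting anything, I have to decide what a negative label means. This assay can overlook hybrids at suddenly activated genes, probably because they do not withstand extraction unfixed. My classifier could then learn that inducible genes avoid R-loops when it is really learning which hybrids survive handling. Passing a control elsewhere in the genome does not exclude that.

I will keep the housekeeping labels, mark the copper-responsive negatives as unknown, and request R-ChIP for them. We need a strain expressing tagged RNase H1 and an empty-vector partner, each grown with and without copper. The essential step is formaldehyde crosslinking in the culture, ahead of pelleting. We then fragment the chromatin, immunoprecipitate the tag and measure the recovered DNA relative to input.

I will call a gene positive if copper raises its signal beyond both intergenic background and the copper-treated partner, which accounts for artifacts of heavy transcription.

These labels deserve their own flag, because occupancy is a proxy and the active enzyme can remove some hybrids. The benefit is also unestablished for copper, so I want both assays on matched cultures before interpreting inducibility.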